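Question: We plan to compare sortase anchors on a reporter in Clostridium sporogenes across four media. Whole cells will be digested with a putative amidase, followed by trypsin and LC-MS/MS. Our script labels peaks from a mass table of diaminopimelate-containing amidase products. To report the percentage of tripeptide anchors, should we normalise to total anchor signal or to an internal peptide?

Best answer: Your script turns one coordinate into an identity. Wherever related species overlap on that coordinate, the listed one collects everybody's signal. Pharmacologists face this with an oligonucleotide drug that runs at albumin's size even in albumin-free plasma, possibly on other proteins of similar size.

Your tripeptide entry, at 372.164 Da, would also collect any tetrapeptide missing its first alanine. That would inflate the tripeptide percentage under either normalisation.

In intact C. difficile digested with the presumed amidase CD27L, this mass most likely represents a stem lacking L-Ala, with D-Glu first and alanine last. The reason is unknown, so take it as grounds to check your organism.

Add trimmed stems to the table, including 301.127 and 358.149 Da, and inspect fragments from each medium. Glu loss (129.043 Da) with alanine retained, together with loss of 89.048 Da, supports trimming. Losses of 71.037 and 200.080 Da support your present label. Relabel the peaks on several agreeing ions, then divide by total anchor signal, trimmed forms included.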